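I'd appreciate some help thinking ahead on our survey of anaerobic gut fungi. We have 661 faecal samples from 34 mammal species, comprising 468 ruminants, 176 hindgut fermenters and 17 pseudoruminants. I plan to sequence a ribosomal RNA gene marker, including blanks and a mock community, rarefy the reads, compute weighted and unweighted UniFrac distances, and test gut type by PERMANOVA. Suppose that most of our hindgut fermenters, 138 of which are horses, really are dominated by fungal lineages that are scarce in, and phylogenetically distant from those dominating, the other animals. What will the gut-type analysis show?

Horses make up 138 of your 176 hindgut fermenters, about 78%, so they will largely set that group's position. That limits how widely you can generalise, but it won't weaken the separation you are asking about.

Expect a highly significant gut-type effect, with most hindgut samples sitting apart from the ruminants and pseudoruminants on an ordination. Weighted UniFrac should show this especially clearly, because much of the read abundance lies on distant branches. Unweighted UniFrac will probably also be significant, though it may separate the groups less sharply, since a lineage that is scarce in ruminants still counts as present whenever it is detected. Unequal group sizes and dispersions can affect PERMANOVA, but here there is a real, large difference in composition. The R² may still be moderate because hosts vary within each gut type.

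The result will show that your sampled hindgut fermenters carry different communities. To attribute that to gut type beyond horse ancestry, check whether the other 38 animals, particularly any non-equids, follow the pattern, using species as the replicates.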